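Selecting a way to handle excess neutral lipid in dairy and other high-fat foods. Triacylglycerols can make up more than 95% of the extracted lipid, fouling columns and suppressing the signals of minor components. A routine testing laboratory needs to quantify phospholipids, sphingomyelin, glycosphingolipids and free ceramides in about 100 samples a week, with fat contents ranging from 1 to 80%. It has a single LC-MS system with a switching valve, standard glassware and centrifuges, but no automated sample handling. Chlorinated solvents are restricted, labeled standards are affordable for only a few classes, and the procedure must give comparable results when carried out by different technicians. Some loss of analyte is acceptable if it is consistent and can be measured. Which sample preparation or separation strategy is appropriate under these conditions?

Use silica solid-phase extraction with a fixed fat load, which makes different foods behave similarly and suits batches of 24.

- Add the available labeled standards, plus inexpensive odd-chain surrogates, and extract with MTBE/methanol/water.
- Load about 20 mg of lipid in heptane onto 500 mg cartridges.
- Remove triacylglycerols with 6 mL heptane/ethyl acetate (9:1), confirming that ceramides stay bound.
- Elute with 4 mL each of MTBE/methanol (1:1), methanol and methanol/water (9:1). Pool, concentrate and run reversed-phase LC-MS.

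Validate class recoveries across fat levels and technicians, and include a control food in every batch. Gangliosides require the aqueous extraction phase too.

A single 2:1 hexane/methanol partition is cheaper, but needs testing at these fat loads. Use a labeled ceramide and accurately measured 2% water in the methanol, because extra water drives ceramides into the hexane.

HILIC with the early triacylglycerols diverted to waste saves labor, but ceramides elute close to the fat, so it is preferable only if they can be measured separately.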